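A partner protein helps the fly receptor Robo3 accumulate at the cell surface. Replace some of Robo3's domains in the hope of blocking its cleavage, and that partnership vanishes while cleavage continues. Poor signalling could then seem to prove cleavage necessary.

In certain kinases, a mutation aimed at a partner-binding pocket can also unsettle a surface that activates the enzyme. Some activity supposedly lost with the partner is possibly lost there. Either experiment risks convicting the wrong function.

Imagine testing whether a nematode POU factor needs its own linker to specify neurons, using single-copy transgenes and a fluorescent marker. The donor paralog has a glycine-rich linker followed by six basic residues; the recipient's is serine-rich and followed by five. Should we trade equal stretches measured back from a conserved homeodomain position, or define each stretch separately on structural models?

With two functional parts side by side, an edit to one may be charged for harm to the other. Here the basic cluster is as exposed as the kinase's activating surface. Trading equal stretches lengthens it by one donor residue, potentially exaggerating the need for the linker. The warning comes from mouse Oct4, where one stray arginine apparently inactivates a partly working chimera. Worms may differ.

Choose the models. Line up the clusters as complete units, with a gap inside the shorter. Cut immediately before each, joining donor linker to recipient cluster even if the protein shrinks or grows. Where a residue's assignment remains doubtful, test both versions against wild type at matched expression.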